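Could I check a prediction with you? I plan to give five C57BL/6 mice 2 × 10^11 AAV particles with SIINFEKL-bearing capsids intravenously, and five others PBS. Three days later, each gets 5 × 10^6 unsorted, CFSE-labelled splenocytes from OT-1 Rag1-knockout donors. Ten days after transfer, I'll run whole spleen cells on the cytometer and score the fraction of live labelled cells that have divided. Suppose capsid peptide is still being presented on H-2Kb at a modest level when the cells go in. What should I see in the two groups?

You should see a clearly higher divided fraction in the AAV mice, with a series of progressively dimmer CFSE peaks, while the labelled cells in the PBS mice stay mostly in one bright, undivided peak.

OT-1 cells are very sensitive to SIINFEKL on H-2Kb, so even modest presentation should recruit some of them into division. They need only a day or so of stimulation to commit to several rounds, so the capsid peptide doesn't have to last the full ten days. I'd expect some undivided cells to remain, and I wouldn't try to predict an exact percentage. The PBS recipients have no antigen and a full lymphocyte compartment, so there is little to drive proliferation beyond a low background.

I do wonder for a moment about transferring unsorted splenocytes and reading them without a CD8 gate. Could other dividing cells, particularly CD4 T cells, be counted as a class I response? For that to mislead you, there would have to be a sizeable labelled population that divides in response to AAV independently of SIINFEKL. But your donors lack Rag1, so they can't rearrange their own antigen receptors. They have no mature B cells and no conventional CD4 repertoire, and essentially all their T cells carry the OT-1 receptor. The rest of the inoculum is mainly myeloid and NK cells. Many of the myeloid cells will be gone by day ten, and slow NK turnover should add a similar small background to both groups. The recipients' own CD4 cells may respond to the capsid, but they were never labelled.

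So whole spleen is fine here. Set the undivided gate on the PBS mice, and you can read the excess division in the AAV group as presentation of capsid-derived SIINFEKL on class I.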